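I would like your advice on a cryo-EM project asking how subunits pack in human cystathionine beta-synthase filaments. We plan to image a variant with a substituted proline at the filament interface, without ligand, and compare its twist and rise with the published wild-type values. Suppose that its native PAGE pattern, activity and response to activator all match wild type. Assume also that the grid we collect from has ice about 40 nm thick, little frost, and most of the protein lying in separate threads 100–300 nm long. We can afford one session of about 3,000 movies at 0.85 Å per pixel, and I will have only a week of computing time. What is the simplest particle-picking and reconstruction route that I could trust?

The usual route is filament tracing followed by helical refinement from the published twist and rise. That assumes the variant retains the wild-type repeat, which is the very thing being measured.

Thin, clean ice and separate threads largely dispose of contamination and overlap as obstacles. The threads span many subunits, and the pixel size permits binning to save computing time.

The biochemical matches are less decisive. Native PAGE reports size, charge and shape, while activity and activation need not depend on exact packing. An interface substitution could therefore alter the twist, repeat or flexibility unnoticed. Imposing wild-type symmetry, even with a local search, could then return a plausible map with the expected numbers. Independent layer-line indexing may also be ambiguous for short, curved threads.

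Helical averaging is most necessary when the repeat is too small or featureless to align. CBS dimers are about 120 kDa and distinctly lobed, so a stretch of several should align as an ordinary particle. Threads lying flat supply sufficient views provided they roll or twist about their axes.

The recommended route is therefore single-particle reconstruction without helical symmetry. After motion and CTF correction, blob-pick a few hundred micrographs and use the resulting 2D classes to template-pick the rest, about one dimer apart. Extract boxes of roughly 300 Å, binned twofold, clean by 2D classification, generate ab initio models, and run non-uniform refinement in C1. Fit dimers independently into the central density, then measure twist and rise from the rotation and axial translation between neighbours.

A map adequate for this within a week is likely. Near-wild-type packing is the expectation, but with only moderate confidence. As one precaution, repeat the measurement in both half-maps and the major 3D classes, and trust a departure from wild type only if it exceeds that spread and the pixel calibration uncertainty.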